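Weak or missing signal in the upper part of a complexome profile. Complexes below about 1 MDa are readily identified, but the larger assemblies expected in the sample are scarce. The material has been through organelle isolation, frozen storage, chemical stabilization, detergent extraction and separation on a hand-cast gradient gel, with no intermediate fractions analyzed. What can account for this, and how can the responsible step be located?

Most likely, the large assemblies are being discarded in the pellet after extraction or are failing to enter the gel. The causes to consider, in order, are:

1. Extraction is incomplete or clarification too harsh. Compare 2, 4 and 8 g digitonin per g protein, and clear at 20,000 g for 10 minutes, since ultracentrifugation can pellet large complexes. Chloroplasts cross-linked with DSBU resist even high digitonin doses, and dodecyl maltoside recovers little above 2 MDa. For these, extract with 1% SDS after about 1 mM DSBU, letting the cross-links hold assemblies together, and run a large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie. Treat masses as apparent and check that the upper signal disappears without cross-linker. Other organelles may differ, so compare detergents first.
2. The gel excludes them. A gradient starting at 4–5% restricts entry, and the soft top is easily miscast or lost. Use 3–12%, or 3–8% for more resolution, and include the wells and stacking gel when slicing.
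3. Stabilization is excessive or insufficient. Too much cross-linker makes insoluble networks, while too little allows dissociation. Try a quarter, one and two times the present dose in amine-free buffer.
4. Assemblies break during storage or isolation. Work cold with protease inhibitors, homogenize gently, and cross-link before snap-freezing single-use aliquots in 250 mM sucrose.

To locate the step, split one fresh preparation into fresh and frozen portions, each with and without cross-linker, using 50–100 µg apiece. Save equivalent proportions of the input, cleared extract and pellet for an SDS immunoblot against a subunit of one missing assembly, counting cross-linked bands too. Blot the extracts from a native gel with its wells intact, beside a reference such as digitonin-solubilized heart mitochondria.

Weak input signal points to isolation. Signal in the pellet indicates poor extraction. If only treated samples show it, use less cross-linker or a stronger detergent, or cross-link after extraction. Signal in the well means aggregation or, if the reference also stalls, a gel problem. Smaller subcomplexes indicate dissociation, with freezing responsible if the fresh portion is intact.

If the native blot looks good, check digestion and normalization of the upper slices, since heavily cross-linked proteins yield fewer identifiable peptides. If soluble assemblies still will not enter, use an agarose–acrylamide composite gel or a sucrose gradient.

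Before starting, look for the missing subunits in your existing data. Peaks at low mass would move dissociation to the top of the list.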